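A hurried observer of a fly embryo can pick the wrong cell as the neural stem cell NB3-3. In the abdomen, its position and the marker Eagle identify it. In the thorax, an additional Eagle-positive cell occupies that spot, and a further stain, Msh, is needed to tell them apart.

In mouse midbrain, the reporter Pitx3-eGFP invites a similar mistake. It is taken to mean "dopamine neuron", yet also labels neurons that appear to use other transmitters, whose RNA then enters the sorted pool. In each case, the accepted list of marked cells is incomplete.

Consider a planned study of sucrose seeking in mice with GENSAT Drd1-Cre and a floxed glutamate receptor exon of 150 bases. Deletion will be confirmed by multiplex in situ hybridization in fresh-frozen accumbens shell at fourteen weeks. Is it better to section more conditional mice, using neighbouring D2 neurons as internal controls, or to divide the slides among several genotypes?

An internal control presumes that we know every population the driver affects. When that inventory falls short, changes in unlisted cells are attributed to the listed ones. D2 neurons may be the unlisted cells here, so altered sucrose seeking could be blamed on D1 neurons when both types are deficient. An extra stain alone won't expose this, since knowing a cell's identity doesn't tell us how much transcript it should contain.

Divide the slides. GENSAT Drd1-Cre can strip a floxed gene's mRNA from most shell D2 neurons. The evidence is narrow, and either developmental recombination or indirect downregulation could be responsible. Co-label Drd1 and Drd2, and let Cre-negative littermates define full expression in each type. Let germline nulls define zero, as about one null cell in five may still score positive. Score blind, and call the deletion D1-selective only if D1 cells match the null and D2 cells match the Cre-negative animals.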